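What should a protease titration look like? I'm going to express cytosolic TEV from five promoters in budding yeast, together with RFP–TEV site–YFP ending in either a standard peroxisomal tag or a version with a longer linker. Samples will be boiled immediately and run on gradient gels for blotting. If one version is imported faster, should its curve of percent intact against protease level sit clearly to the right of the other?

Best answer: That prediction requires the enzyme dose to act only on material still waiting outside. If an enzyme can follow its substrate through the entrance, raising the dose attacks both pools, and getting in sooner buys little protection.

This is probably what TEV does, since peroxisomes import proteins folded and with their binding partners. Expect less intact reporter as protease rises, but the two curves may overlap throughout, even with import differing tenfold. You would wrongly decide that the linker has no effect.

Use your promoter series under a confocal microscope instead. Cleavage before entry leaves RFP diffuse, whereas cleavage afterwards leaves it in puncta. Choose one promoter that gives measurable red signal in both places, which may be the strongest if the tags are fast. Mask peroxisomes on YFP, subtract background, and take the peroxisome-to-cytosol RFP ratio, B. Convert it with f = Bv/(Bv + 1 − v), where v, the organelles' share of cell volume, is roughly 0.0085. A ratio of 10 means only about 8% imported. The version with the higher f is the faster.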